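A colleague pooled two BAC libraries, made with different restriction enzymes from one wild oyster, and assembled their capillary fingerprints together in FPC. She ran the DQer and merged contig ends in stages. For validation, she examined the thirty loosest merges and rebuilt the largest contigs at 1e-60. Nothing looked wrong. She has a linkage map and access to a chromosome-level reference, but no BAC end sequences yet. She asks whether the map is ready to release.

A false join can rest on very strong band sharing, possibly from repeats or duplications. It then forms in the initial build, where a merge audit never looks, and usually withstands stricter cutoffs. Since the DQer only applies stricter cutoffs, the join can remain along with its questionable (Q) clones. Both of her checks could therefore pass a chimeric contig. Before release, she should do the following.

1. Divide Q clones by total clones for every final contig, and sort from highest to lowest. Begin above about 20%, or twice the map average, discounting tiny contigs with one Q clone.

2. Add contigs carrying markers from different linkage groups, giving priority to those also rich in Q clones. Include some late merges and a random low-Q sample.

3. Sequence BAC ends along each candidate, mask repeats, and align them to the reference. Keep clones whose ends map unambiguously, in consistent orientation, within about twice the mean insert length.

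4. Declare a chimera when at least two clones anchor to one chromosome and at least two others to another. Look also for distant clusters within a chromosome. Apparent duplicates that align to the same interval can simply be the oyster's two haplotypes.

5. Where just one clone disagrees, remove it or correct its marker assignment, and retain the contig.

6. Try separating confirmed chimeras with a stricter rebuild, but expect to cut most by hand according to the anchors. Verify that each piece maps to one region.

A high Q fraction never justifies a split by itself. The threshold has thin support, and other laboratories' experience is mixed. She should compare how often chimeras are confirmed in her high-Q and random samples, then move the threshold or broaden the search accordingly.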